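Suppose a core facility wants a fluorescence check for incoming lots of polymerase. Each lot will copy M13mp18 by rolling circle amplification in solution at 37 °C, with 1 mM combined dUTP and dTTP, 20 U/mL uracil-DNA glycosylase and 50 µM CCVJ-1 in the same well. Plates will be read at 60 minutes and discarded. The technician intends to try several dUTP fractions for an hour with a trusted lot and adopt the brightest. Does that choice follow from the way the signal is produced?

Begin with a single label. The polymerase inserts uracil in place of thymine, the glycosylase removes it, and CCVJ-1 lights up on trapping the resulting abasic site. Because these steps proceed together, each dUTP fraction produces a curve of fluorescence against time.

Call that curve F(f, t), where f is dUTP divided by the sum of dUTP and dTTP. A well without dUTP supplies the background, so the labeling signal is S(f, t) = F(f, t) − F(0, t).

Next, define the goal. An assay read at time T needs the fraction that maximizes S(f, T). A pilot ending at time P finds the fraction that maximizes S(f, P). The pilot gives the right answer provided that the same fraction leads at both times.

That requirement fails when a short pilot is used to plan a long run of this mixture. Higher fractions are brighter for about the first 100 minutes, whereas fractions under 2% are brighter after extended amplification. An overnight assay would therefore need less than 2% dUTP, despite its weak start.

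Now substitute the facility's times. Both P and T are 60 minutes, so the pilot measures exactly the quantity to be maximized. That time also lies within the period when higher fractions lead. Whatever the curves would do later has no effect on the lot check.

The procedure is consequently the ordinary one. Prepare 0, 1, 10 and 100% dUTP by using 0, 10, 100 and 1,000 µM dUTP and making each up to 1 mM with dTTP. Keep template, enzymes and dye equal. Incubate for 60 minutes, read the plate, and confirm that the labeled wells stand clearly above the zero well. Subtract that background and rank the results, expecting one of the higher fractions to win.

The technician should go ahead with the one-hour comparison and adopt its brightest mix.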